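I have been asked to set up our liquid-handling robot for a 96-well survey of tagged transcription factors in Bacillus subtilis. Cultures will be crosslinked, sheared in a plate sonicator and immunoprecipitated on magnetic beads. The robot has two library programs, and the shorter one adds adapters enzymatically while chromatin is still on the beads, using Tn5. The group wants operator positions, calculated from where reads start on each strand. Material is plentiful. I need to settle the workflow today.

These data arise when sonication breaks DNA on either side of a crosslinked protein. The antibody recovers fragments spanning that point, so forward 5′ ends fall to its left and reverse ends to its right. That geometry holds in a bacterial plate assay too, and I need to preserve it.

The short program would undermine it. Tn5 makes new ends and probably holds the cut pieces together, letting pieces without the crosslink survive washing. Both strands then appear on both sides. It can also favor longer fragments and adds sequence bias. More enzyme or a 9 bp shift will not rescue this, so I will use ligation.

1. I will tune sonication to give short fragments consistently across wells.
2. After the washes, I will elute, reverse crosslinks and purify, then end-repair, A-tail, ligate adapters with T4 DNA ligase and index by PCR.
3. I will remove dimers while keeping short inserts, using a gel if necessary, and sequence paired-end to measure insert sizes.
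4. I will plot each strand's ends around strong, isolated motifs in 200 bp and 2 kb windows, since the narrow view hides shoulders. I expect two broad lobes, up to about one insert length apart.
5. I will measure their separation d, move forward ends right and reverse ends left by d/2, smooth, and take summits.
6. I will set an assignment tolerance from summit-to-motif distances and replicate agreement, reporting more closely spaced operators as unresolved.

The evidence comes from few factors and the mechanism is unproven, so I will pilot several wells. After background subtraction, I will calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). A value near 1 means clean separation, and 0.5 means complete mixing. If the group needs near-base positions, I will propose ChIP-exo.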